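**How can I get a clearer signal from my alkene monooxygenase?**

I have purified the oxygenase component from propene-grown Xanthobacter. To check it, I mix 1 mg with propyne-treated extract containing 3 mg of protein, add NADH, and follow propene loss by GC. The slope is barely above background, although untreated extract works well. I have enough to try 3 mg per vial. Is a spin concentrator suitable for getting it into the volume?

**Best answer**

Try diluting it first. Your extract supplies a fixed amount of reductase, ferredoxin and coupling protein. Extra oxygenase can slow the whole reaction, probably because it ties up scarce partners in incomplete complexes.

A sensible start is 0.1 mg per mg of extract protein, and 2.5 times that may already be too much. You are at 0.33. This guidance rests on limited experience with isoprene monooxygenase, so find your own optimum.

Hold the extract at 3 mg and try 0, 0.075, 0.15, 0.3 and 0.6 mg of oxygenase. Run a buffer blank too, plus mock-treated extract with and without 0.6 mg. If the addition slows that healthy extract, your preparation is inhibitory at that dose.

From the proportional part of the curve, report apparent activity as (rate − zero-dose rate) / mg added.

If nothing responds, supply purified ferredoxin and coupling protein equimolar with the oxygenase, then check iron content and the small γ subunit. Keep the extract as your reductase source, since a substitute may reduce ferredoxin without supporting turnover.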